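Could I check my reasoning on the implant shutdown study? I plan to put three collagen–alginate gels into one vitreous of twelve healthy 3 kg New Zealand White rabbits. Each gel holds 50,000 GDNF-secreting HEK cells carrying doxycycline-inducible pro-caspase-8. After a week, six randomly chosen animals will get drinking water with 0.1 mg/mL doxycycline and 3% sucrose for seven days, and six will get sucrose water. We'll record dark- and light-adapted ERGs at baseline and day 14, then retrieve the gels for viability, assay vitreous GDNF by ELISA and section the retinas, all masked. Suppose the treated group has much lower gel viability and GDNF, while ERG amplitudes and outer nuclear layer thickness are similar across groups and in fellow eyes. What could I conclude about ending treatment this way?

I'll start with what doxycycline does besides triggering the switch. A rabbit drinking roughly 300 mL daily would receive about 10 mg/kg, near ordinary therapeutic dosing, and only part of that exposure reaches the eye. Retinal injury within a week seems unlikely. Fellow eyes alone couldn't exclude it because they share the drug, but the sucrose-only animals and baseline ERGs would reveal any substantial harm.

Could doxycycline lower the readouts without the switch? It can inhibit mitochondrial translation and chelate calcium, which might affect a viability assay or loosen alginate. But I'd roughly expect vitreous levels of a micromolar or less, too little to kill HEK cells directly or compete with millimolar calcium. Sucrose, collagen, alginate, surgery and retrieval are shared by both groups, so they don't explain the difference, and neither does ordinary rejection of human cells. Lower vitreous GDNF also shows that the change happened in the eye, before the gels were handled.

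Then I wonder about what remains. Dying cells could release inflammatory material, but there are only 150,000 per eye, enclosed in gels and dying by apoptosis, and the ERGs and sections would argue against appreciable injury. Any survivors could resume growth after withdrawal, which matters only if the claim is permanent eradication.

I would conclude that a week of oral doxycycline substantially shuts down the implants, reducing viable cells and GDNF delivery, without detectable harm to retinal function or outer nuclear layer thickness at day 14 in healthy rabbits. Induced caspase-8 is much the likeliest mechanism, so your reasoning holds. To call the shutdown complete and irreversible, I would need follow-up off doxycycline showing that neither the cells nor GDNF return.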